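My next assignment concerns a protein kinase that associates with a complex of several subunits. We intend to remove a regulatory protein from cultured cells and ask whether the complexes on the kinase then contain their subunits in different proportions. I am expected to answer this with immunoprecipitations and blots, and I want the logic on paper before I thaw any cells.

I need to isolate the pool I'm asking about. Subunit pulldowns miss the rise in Akt-bound TSC1 that follows CBAP knockout in Jurkat cells, probably because unchanged complexes drown it out. Whether other kinases behave similarly is unsettled, but I'll start by capturing mine with an antibody to the total protein and checking against IgG. For subunits A and B, I'll calculate A/B and B/kinase. A shift in A/B at constant B/kinase means altered composition, while losing both together means reduced binding. I'll run this even if subunit baits show nothing.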